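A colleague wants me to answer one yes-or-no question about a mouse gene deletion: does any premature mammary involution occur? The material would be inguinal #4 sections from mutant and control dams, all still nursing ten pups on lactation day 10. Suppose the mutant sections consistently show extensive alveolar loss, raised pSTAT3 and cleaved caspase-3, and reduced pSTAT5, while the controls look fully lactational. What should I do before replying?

My first thought is whether one position is enough. I remember that fostering dams without STING function anywhere in the body have involuted thoracic #3 glands at mid-lactation alongside normal markers in #4. A negative #4 can therefore give false reassurance, and I would want both positions when investigating poor pup growth.

Here, though, #4 is positive, and my colleague asks only whether involution occurs at all. A healthy #3 would not undo the regression in #4, and a regressed #3 would lead to the same answer. More glands would help to map its extent, which is a different job.

I will do the normal checks: confirm the collection dates, make sure the staining controls behaved, and score coded slides with each dam counted once. Alveolar loss together with all three marker changes meets the criteria for involution, and day 10 with pups still nursing is premature. With those checks passed, I will reply that premature involution occurs in the mutants' #4 glands, and request no further tissue.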